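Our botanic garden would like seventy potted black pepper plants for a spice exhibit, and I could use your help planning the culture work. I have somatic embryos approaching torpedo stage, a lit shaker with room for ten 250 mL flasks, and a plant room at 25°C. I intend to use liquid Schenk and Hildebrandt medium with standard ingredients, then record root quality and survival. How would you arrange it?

Your survival count comes from two stages: embryos become plantlets in the flask, and those plantlets must then withstand soil and drier air. The sugar in the first stage strongly affects the second. Standard 3% sucrose yields weak taproots, and about half the plants perish even with an added rooting passage. With 3% glucose, the roots are thick and branching and nearly all plants come through. That is known in Karimunda and Sreekara, and I would start there with any black pepper cultivar.

Keep your reserve embryos multiplying in the dark on 1% sucrose, because 3% glucose nearly stalls multiplication. For the shaker, make the medium hormone-free with 3% glucose at pH 5.8, and autoclave it at 121°C for 15 minutes. Once the embryos reach torpedo stage, load about 50 mg into 50 mL per flask. Set 16-hour days and refresh the liquid after 15 days.

On day 30, move the plantlets straight into half sand, half potting soil, and give them 15 days under moistened clear bags in your plant room.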